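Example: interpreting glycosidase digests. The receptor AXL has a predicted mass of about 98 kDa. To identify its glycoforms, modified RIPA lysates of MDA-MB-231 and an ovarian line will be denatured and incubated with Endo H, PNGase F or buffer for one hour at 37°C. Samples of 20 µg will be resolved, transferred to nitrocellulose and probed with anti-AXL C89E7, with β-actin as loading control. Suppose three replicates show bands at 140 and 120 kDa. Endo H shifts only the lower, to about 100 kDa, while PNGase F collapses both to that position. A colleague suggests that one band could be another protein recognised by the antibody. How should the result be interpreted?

The two bands are best read as N-glycosylated forms of the same AXL polypeptide. The 120 kDa band is the immature, high-mannose form, and the 140 kDa band is the mature form carrying complex glycans.

Endo H removes high-mannose and hybrid N-glycans but cannot cleave the complex glycans produced in the Golgi. The lower band's sensitivity therefore marks it as a precursor in the endoplasmic reticulum or early Golgi, while the upper band's resistance shows that it has undergone Golgi processing. PNGase F removes all these classes, exposing the underlying polypeptide. Both bands then run at about 100 kDa, matching the predicted 98 kDa within the accuracy of a gel.

Cross-reaction is a reasonable thought when bands run well above their predicted mass, but the digests account for that excess. An unrelated protein would have to bind this monoclonal antibody, be N-glycosylated, appear in both cell lines and have a deglycosylated mass indistinguishable from that of AXL. It would also have to supply exactly the missing half of a precursor and product pair. That is a remote coincidence when ordinary receptor maturation explains every lane, so the suggestion does not change the interpretation.

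Both lines thus contain an Endo H-sensitive AXL precursor and mature, Endo H-resistant AXL, with N-glycans adding roughly 20 and 40 kDa, respectively, to the apparent mass.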